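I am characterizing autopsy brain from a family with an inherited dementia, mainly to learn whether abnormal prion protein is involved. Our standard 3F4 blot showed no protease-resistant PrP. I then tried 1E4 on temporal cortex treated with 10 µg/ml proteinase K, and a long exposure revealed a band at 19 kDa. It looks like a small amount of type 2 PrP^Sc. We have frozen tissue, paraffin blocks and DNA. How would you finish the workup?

Leave the type undetermined for now. At that dose, 1E4 can detect a 19 kDa band from protease-sensitive abnormal PrP, from type 1, or faintly from non-CJD brain on overexposed film.

First, find out whether the band survives more enzyme. Incubate matched aliquots with 0, 5, 10, 25, 50 and 100 µg/ml proteinase K for an hour at 37 °C. Include type 1, type 2 and non-CJD brain throughout, and blot with both antibodies, exposing samples and controls equally. Read types only where the controls show 21 kDa, 19 kDa and nothing, respectively, usually from 50 µg/ml.

A lasting 19 kDa band that 3F4 also detects would support type 2, whereas a switch to 21 kDa would support type 1. If the signal disappears near 25 µg/ml and 3F4 stays negative, consider protease-sensitive PrP^Sc. That pattern rests on a single inherited case, so corroborate it by sequencing PRNP and immunostaining your blocks beside non-CJD tissue. A five-step 1E4 ladder would point instead toward variably protease-sensitive prionopathy.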